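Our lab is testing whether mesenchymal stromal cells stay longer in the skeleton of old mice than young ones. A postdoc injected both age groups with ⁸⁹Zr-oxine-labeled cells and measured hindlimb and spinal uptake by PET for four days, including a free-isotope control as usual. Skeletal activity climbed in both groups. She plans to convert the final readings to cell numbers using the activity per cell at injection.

That conversion would count zirconium shed by dead cells and trapped in bone as surviving cells. The free-isotope control shows the problem without fixing it. She should rerun both ages with intramuscular deferoxamine at 50 mg/kg, beginning half an hour before infusion and repeating three times daily until imaging ends. Starting late misses metal already deposited. Most released zirconium is then excreted, while living cells apparently keep theirs. Supporting data are few, so she should verify label retention, keep unchelated comparators, and confirm that the old mice have adequate kidney function.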